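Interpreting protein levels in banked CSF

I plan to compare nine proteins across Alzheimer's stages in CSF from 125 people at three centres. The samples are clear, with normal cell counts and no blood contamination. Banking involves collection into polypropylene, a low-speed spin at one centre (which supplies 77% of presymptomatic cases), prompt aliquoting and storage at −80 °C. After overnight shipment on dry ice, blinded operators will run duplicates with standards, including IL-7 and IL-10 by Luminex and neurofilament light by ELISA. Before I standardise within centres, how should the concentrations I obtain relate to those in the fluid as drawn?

I first wonder about the spin, because it coincides with most of the presymptomatic cases. Cells left in the other centres' samples will rupture on freezing, and their contents could masquerade as a stage difference. But normal CSF has at most about five white cells per microlitre, contributing roughly a thousandth of its total protein. These cells are not a meaningful source of neurofilament light, and resting leukocytes store little IL-7 or IL-10. Nor will a gentle spin pellet soluble proteins. I would expect a material difference only if one of the other six analytes were highly concentrated in leukocytes.

Could protein disappear during banking? CSF is dilute enough for adsorption to matter, but polypropylene, prompt aliquoting and continuous freezing limit both sticking and degradation. Amyloid-β42, if included, would be sensitive to transfers and fill volume. For the three named proteins, I expect losses to be small beside the differences between people.

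That leaves the measurement itself. Neurofilament light should be comfortably measurable by ELISA, whereas IL-7 and IL-10 are usually at a few picograms per millilitre or less. That could obscure differences if many samples fell below the kit's quantification limit, which the standards and duplicates will reveal. It would not mean that banking had changed the fluid.

So I expect concentrations within the assays' working ranges to track those in the fluid as drawn, subject to ordinary kit calibration, with no important offset between spun and unspun samples. I would go ahead, keeping stage in the model when adjusting for centre, since simply centring each site on its own mean could remove some real presymptomatic difference.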